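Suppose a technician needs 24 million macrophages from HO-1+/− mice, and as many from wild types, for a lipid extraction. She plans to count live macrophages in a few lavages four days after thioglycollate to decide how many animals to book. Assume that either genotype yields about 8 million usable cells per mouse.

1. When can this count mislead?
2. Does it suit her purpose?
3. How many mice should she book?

1. It misleads when someone treats it as evidence of normal migration. HO-1+/− mice have about as many peritoneal macrophages as wild types on day 4, but their cells move less in transwells. A migration study would therefore add a four-hour LPS or PBS challenge, compare the fall in counts between genotypes, and put LPS-unexposed cells through a transwell.

2. Yes. She needs to know how many cells she can collect for extraction, and the count measures exactly that. However quickly they entered or left the cavity, the cells she recovers are the cells she has to work with. Giving LPS would only lower her wild-type yield and stimulate the macrophages whose lipids she wants to analyze.

3. Dividing 24 million by 8 million gives three mice per genotype. One spare for each allows for a poor lavage. She should book four of each, eight in all, and harvest on day 4 with the same thioglycollate dose and collection procedure used for her estimate.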